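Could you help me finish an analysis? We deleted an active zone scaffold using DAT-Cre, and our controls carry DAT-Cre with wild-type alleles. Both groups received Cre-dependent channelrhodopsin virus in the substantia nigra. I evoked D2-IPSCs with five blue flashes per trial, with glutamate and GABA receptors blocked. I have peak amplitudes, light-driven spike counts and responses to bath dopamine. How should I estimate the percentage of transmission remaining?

A D2-IPSC reflects any transmitter that reaches the receptors, whichever axon supplied it. That matters with electrical stimulation, which recruits norepinephrine axons spared by a dopamine neuron deletion. Their input can make up about half the mutant response, and one then compares genotypes in UK14,304, checking reversal with idazoxan.

Your flashes drive only the DAT-Cre neurons expressing channelrhodopsin. Norepinephrine axons are not being stimulated, so the ordinary ratio is appropriate and you can skip those drugs.

1. Average three stable peaks for each cell, then average the cells from each mouse.
2. Calculate 100 × the mean of mutant mice / the mean of control mice.
3. Resample mice within each genotype to obtain a confidence interval.
4. Use your spike counts to verify that light drives both groups equally well.
5. Compare the bath dopamine currents after dividing by capacitance, so that weaker receptor signaling is not mistaken for reduced release.

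Present the result as the percentage of light-evoked D2 transmission remaining. Any residual could still depend on scaffold protein that has not been cleared.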